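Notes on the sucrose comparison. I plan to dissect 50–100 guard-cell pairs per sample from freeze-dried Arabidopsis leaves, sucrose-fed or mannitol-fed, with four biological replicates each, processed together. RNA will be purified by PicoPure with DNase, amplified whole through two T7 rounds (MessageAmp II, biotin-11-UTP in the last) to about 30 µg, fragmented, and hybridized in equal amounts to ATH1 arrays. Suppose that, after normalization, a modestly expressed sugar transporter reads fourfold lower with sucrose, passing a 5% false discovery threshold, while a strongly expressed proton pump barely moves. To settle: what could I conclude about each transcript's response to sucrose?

The main thing to weigh is that two T7 rounds do not copy all transcripts equally. Products become shorter and biased towards the 3′ end, so the amplified pool can misrepresent the original proportions. However, you are comparing each transcript with itself across samples processed together, and its particular efficiency largely cancels in that ratio. To create your result, amplification would have to treat the transporter about four times differently according to the feeding treatment, which is unlikely with similar inputs and RNA quality. Random sampling of scarce molecules mainly adds scatter, and would hardly produce a consistent drop across four replicates.

The pump could also look flat because its probes are near saturation. Strong expression usually compresses a change without erasing it, though, and hiding a large response would require intensities close to the ceiling. You can see whether that applies in the raw probe values.

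You can conclude that the transporter transcript is roughly fourfold less abundant, relative to the overall mRNA pool, in guard cells from sucrose-fed leaves than in those from mannitol-fed leaves, while the pump transcript shows little or no response. With mannitol at matched osmolarity, the drop reflects sucrose or its metabolism beyond a simple osmotic effect. Treat the fold change as approximate, and avoid using the two signals to infer the transcripts' abundance relative to each other or the activity of their proteins.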